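Systems keep changing between samples, and a temporary state may be over before anyone measures it.

Some bacteria make a brown pigment from homogentisate. This precursor peaks around the first hint of colour and then nearly disappears, probably by oxidation. Analysing a fully brown culture can therefore point to the wrong pathway.

When an oily drug formulation is digested in vitro, the drug's aqueous concentration can collapse within minutes and then partly recover, possibly because early digestion products briefly overwhelm the medium. The final sample understates the fall. Both events need early sampling.

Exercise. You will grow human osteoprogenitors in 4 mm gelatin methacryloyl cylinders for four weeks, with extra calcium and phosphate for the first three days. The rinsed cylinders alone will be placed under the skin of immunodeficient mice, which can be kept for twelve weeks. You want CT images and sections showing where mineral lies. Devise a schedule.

Solution. The object of study must still exist when it is sampled, and nothing here guarantees that. Mineral corresponds to the fleeting precursor, and explantation to the final digestion sample. Using all twelve weeks could yield blank images and the false impression that the cylinders never held mineral in vivo.

The timing has to come from experience with these implants, which is limited. Without an osteoinductive factor, their mineral is visible in weeks 1–3 and can be resorbed after about week 5. Confirm visibility by CT before surgery, scan at weeks 1, 2 and 3, and collect tissue by week 3. Verify that window in a small pilot scanned weekly through week 5. If the cylinders must serve for longer, add BMP-2 at implantation.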